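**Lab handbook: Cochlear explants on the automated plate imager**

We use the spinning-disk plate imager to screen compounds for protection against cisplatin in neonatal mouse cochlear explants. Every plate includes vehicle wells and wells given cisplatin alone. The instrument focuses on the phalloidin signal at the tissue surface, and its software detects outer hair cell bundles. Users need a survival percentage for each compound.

1. Add a myosin VIIa channel to show cell bodies. Cisplatin can decapitate cells, and the software mistakes their leftover bundles for survivors.
2. Acquire full-depth stacks over equal, matched lengths, because surface images miss the bodies.
3. Accept a bundle only when successive slices connect it to its own body. Flattened images can pair it with a neighbor's.
4. Export unpaired bundles and unpaired bodies separately. The former reveal the overcount, while the latter may be alive.
5. Compute 100 × mean accepted count in treated wells / mean accepted count in vehicle wells, using identical settings so that groups are comparable.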